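Simplified surroundings can make an organism seem more vulnerable than it is.

Targocil stops Staphylococcus aureus growing in broth by blocking export of a wall polymer. In human serum, even much higher doses can fail to stop that polymer accumulating, for unknown reasons.

Likewise, unheated SDS detergent strongly inactivates free hantavirus but can leave infected cells infectious, possibly because their lysate shields it. Both simple tests overstate the effect in the fuller setting.

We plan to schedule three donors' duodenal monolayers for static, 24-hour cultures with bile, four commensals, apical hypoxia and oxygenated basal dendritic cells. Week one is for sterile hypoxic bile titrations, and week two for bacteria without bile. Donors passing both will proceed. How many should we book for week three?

This schedule lets incomplete cultures, our equivalents of broth and free virus, decide who advances. It could eliminate all three donors needlessly. Here fasted-state bile and commensals can each ruin an epithelium that tolerates the pair. This is unexplained and rests on one donor and consortium, so book all three and start with complete cultures.

1. In week one, cross 0, 2, 4 and 8 mM bile salts with presence or absence of bacteria, keeping dendritic cells and hypoxia throughout.
2. Measure live/dead staining and Lucifer Yellow permeability against wells lacking bile and bacteria, setting margins from replicate variation.
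3. Advance each donor at the dose nearest 4 mM that passes with bacteria, regardless of single-component failures.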